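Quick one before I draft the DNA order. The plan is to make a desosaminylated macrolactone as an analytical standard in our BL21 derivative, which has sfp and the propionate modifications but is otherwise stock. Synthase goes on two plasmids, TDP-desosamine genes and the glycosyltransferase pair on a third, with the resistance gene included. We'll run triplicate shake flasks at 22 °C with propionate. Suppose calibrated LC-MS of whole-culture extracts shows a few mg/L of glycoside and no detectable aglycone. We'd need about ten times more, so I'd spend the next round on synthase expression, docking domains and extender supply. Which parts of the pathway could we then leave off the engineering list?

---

Glycoside with no leftover aglycone suggests that the synthase is limiting and everything downstream keeps up. That reading requires desosaminylation to be the only way aglycone disappears, so I need to consider other exits. Whole-culture extraction covers export and retention in the pellet, and calibration makes poor aglycone ionisation an unlikely explanation. The resistance gene should leave the product alone, assuming it encodes a ribosomal methyltransferase.

The glycosyltransferase is harder to dismiss. Macrolide transferases such as DesVII with DesVIII accept a range of TDP-sugars, and this host still makes its own for surface polysaccharides. Those pathways draw on TDP-4-keto-6-deoxyglucose, which is also the desosamine precursor. They can therefore both drain the intended donor and supply competing ones, as can intermediates of the desosamine pathway itself. If TDP-desosamine is scarce, spare macrolactone could be converted into other glycosides, which an assay targeting two compounds would miss.

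A few mg/L with no aglycone could thus come from a productive synthase whose output mostly carries the wrong sugar. Improving that synthase would largely buy more by-product. I cannot say this is happening, but it is plausible enough to affect the order, and even clean conversion today would not demonstrate tenfold spare capacity.

I would first examine the same extracts by full-scan LC-MS/MS, looking for the macrolactone core carrying deoxyhoses or acetylated amino sugars. If these are substantial, sugar supply comes first, through stronger desosamine gene expression and removal of competing host branches such as the wec route. If they are absent, the proposed synthase round is the right next move.

For now, I would leave only sfp and resistance off the list. TDP-desosamine supply, host sugar competition and the transferase pair should stay on it.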